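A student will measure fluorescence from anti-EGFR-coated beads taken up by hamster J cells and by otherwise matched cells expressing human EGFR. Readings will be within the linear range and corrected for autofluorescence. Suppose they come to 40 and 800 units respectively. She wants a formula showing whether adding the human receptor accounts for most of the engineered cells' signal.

Subtract the parental reading P from the engineered reading E. Since P includes everything the cells do without human EGFR, E = P + G, where G is the net gain. The added share is therefore (E − P)/E.

Calling P nonspecific would require blocking and isotype controls, as an EGFR-targeted herpes simplex virus has a blockable route into J cells, probably hamster EGFR. Her question concerns only the gain, which holds whatever produces P. With these readings, she should report (800 − 40)/800, or 95%, and answer yes.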